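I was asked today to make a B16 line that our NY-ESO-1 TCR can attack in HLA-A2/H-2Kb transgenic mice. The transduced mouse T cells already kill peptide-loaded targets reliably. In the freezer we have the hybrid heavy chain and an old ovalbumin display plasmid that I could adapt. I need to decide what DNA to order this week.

A quick adaptation could make our good receptor look dead. I would probably inherit mouse β2m plus Y84A or a disulfide trap, and on the A2/Kb chimera either combination can give no stimulation whatever.

I'll order a fresh single-chain trimer with human β2m, tyrosine 84 intact and H74L, counting from the mature heavy chain. It will run from the human β2m leader straight into the epitope, then through 15 glycine-serine residues without cysteine, mature human β2m, 20 more glycine-serine residues and the anchored chimera. A twin gets an unrelated peptide.

I can't say which of those three choices matters, and the evidence is narrow, so I need a pilot. After staining for human β2m, I'll compare the twins by killing and cytokine release, including neat supernatant. Pulsed cells with untethered heavy chain will vouch for the T cells, and a barely binding TCR will expose excessive display. If mine is silent, I'll vary β2m and groove separately. Before any treatment, I'll check growth against parental B16 in our mice.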